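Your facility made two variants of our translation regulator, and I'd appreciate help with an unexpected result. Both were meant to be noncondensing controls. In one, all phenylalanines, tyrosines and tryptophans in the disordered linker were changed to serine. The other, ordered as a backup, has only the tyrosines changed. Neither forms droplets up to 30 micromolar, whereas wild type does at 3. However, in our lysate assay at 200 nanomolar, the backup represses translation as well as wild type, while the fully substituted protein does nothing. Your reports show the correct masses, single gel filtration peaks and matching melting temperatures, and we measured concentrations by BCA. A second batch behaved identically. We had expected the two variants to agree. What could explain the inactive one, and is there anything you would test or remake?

The likeliest explanation is that the full substitution removed a phenylalanine or tryptophan needed to bind a partner or the RNA. One aromatic type can drive condensation while another supports activity, even outside known motifs. Disordered linkers often carry short binding motifs, such as the tryptophans that recruit CCR4-NOT. Losing one wouldn't change the melting temperature, which reports on the folded domains, or the gel filtration profile. With correct masses and two matching batches, I wouldn't remake the same protein.

Your backup looks like the control you wanted, because it blocks droplets with the smaller change. It represses normally without forming droplets, and wild type works at 15-fold below the concentration where you see them. Both suggest that repression in this assay doesn't need condensation, and the broader mutant's failure doesn't weaken that. Lysate can shift that threshold, though, so image labelled wild type and backup in the actual reaction. This wouldn't exclude very small clusters.

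I'd first compare all three proteins for binding to the target RNA by anisotropy or gel shift, and in a pull-down from RNase-treated lysate. Normal RNA binding with a partner missing only from the inactive variant would point to a lost motif, and mass spectrometry could identify the partner. Weaker RNA binding would suggest the aromatics contact RNA directly.

A less likely cause is that the serine-rich linker is cleaved or phosphorylated in lysate. Blot samples from the start and end of the reaction, using a Phos-tag gel for phosphorylation. If either differs from the backup, try alanine or a glycine and alanine mix instead. BCA does respond to tyrosine and tryptophan, but losing them would make you add slightly too much protein, so it can't explain inactivity. A titration from 50 nanomolar to 2 micromolar will show whether the variant is weakened or dead.

For new constructs, I'd restore the tryptophans and the phenylalanines separately in the inactive variant, then narrow down to single sites, starting with any in a conserved stretch. Also change each of those two types alone to serine in wild type. A variant that still condenses but no longer represses would point to a separate job for those residues. Recheck droplet formation for each, and carry on with the tyrosine variant meanwhile.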